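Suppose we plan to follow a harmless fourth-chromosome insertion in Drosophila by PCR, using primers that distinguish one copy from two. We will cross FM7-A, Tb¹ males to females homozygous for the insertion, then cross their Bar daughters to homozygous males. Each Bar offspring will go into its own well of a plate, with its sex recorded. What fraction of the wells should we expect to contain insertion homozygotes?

Among the males, expect none. Mendel would tell you half, but that answer requires the balancer to be one chromosome, and this one is an X;4 translocation. Bar and Tubby sit on the large piece. The X tip and the rDNA sit on an unmarked fourth chromosome.

Now think about a Bar son with two copies of your insertion. Both places for a fourth chromosome are taken, so he has no X tip. The tip contains essential genes, and he dies before reaching your plate. Even perfect PCR can only genotype the survivors.

His sister gets a complete X from her father, so you can find homozygous Bar females. They may survive less well, so don't count on exactly half there either.

It isn't established that every laboratory's copy is affected. If changing stocks would be expensive, genotype about 50 Bar sons and some Bar sisters first. Homozygotes among the sisters alone mean you should assume the translocation, while roughly half among the sons clears your stock. Otherwise, choose another X balancer before you collect any parents.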